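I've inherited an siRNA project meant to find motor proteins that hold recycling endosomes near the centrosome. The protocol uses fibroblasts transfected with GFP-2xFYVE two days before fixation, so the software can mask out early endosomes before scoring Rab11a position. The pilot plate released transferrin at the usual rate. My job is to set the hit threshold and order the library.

The obvious move is to gate on low GFP and set a threshold from the non-targeting wells. But those wells may have no cluster left to lose. The probe soaks up PI3P and can scatter Rab11a just as blocking Vps34 would, hiding real hits. Transferrin release survives that change, and low expressers aren't necessarily spared.

So I need to inspect the baseline before ordering. I'll take confocal stacks of Rab11a and γ-tubulin after a 45-minute transferrin load, comparing probe cells against untransfected, GFP-only and double C215S cells. My score will be the background-subtracted share of Rab11a within a quarter-circle facing the centrosome, out to half a nuclear diameter, with subnuclear signal counted separately. I expect about half in controls. Plotting that score and transferrin–Rab11a overlap against GFP will reveal whether any usable range exists, since very weak expression remains untested.

The cleaner design drops the probe and builds the mask from EEA1 staining. I'll set the threshold there, using an hour of 3 µM VPS34-IN1 as my positive control for dispersal.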